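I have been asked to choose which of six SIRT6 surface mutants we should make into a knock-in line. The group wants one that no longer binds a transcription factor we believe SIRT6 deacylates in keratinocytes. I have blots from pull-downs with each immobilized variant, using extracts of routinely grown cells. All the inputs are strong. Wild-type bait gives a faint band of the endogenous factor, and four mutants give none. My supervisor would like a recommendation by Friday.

I cannot call a mutant defective when wild type barely works. A slight loading difference could erase that band, and we would spend months on the wrong line.

The factor may have been mostly deacylated before these cells were harvested. Enzymes often hold product less tightly than substrate, and the input blot counts both forms. Adding inhibitor to the old extracts would not restore anything, so I need new cultures.

I will start with 10 mM nicotinamide for 24 hours, alongside vehicle, watching viability and factor abundance. Both lysates will go over wild-type and tag-only resin without added NAD⁺, and I will divide each bound signal by its own input. I will also immunoprecipitate the factor from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, then probe for several acyl groups. Support for this approach is narrow, so I need to see it work here.

If wild-type capture becomes clear, I will retest all six mutants against one pool of treated lysate. My recommendation will wait for that blot.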